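**Assigning minor microcystin peaks**

An enzymologist would ordinarily take a faster gel band as proof that the protein LC3B has joined a lipid. However, a soluble reaction intermediate can run in the same place and exaggerate the yield. Spinning down the membranes separates the two.

Similarly, secreted amyloid precursor protein is overestimated when a blot uses an antibody that also binds the full-length form, which is barely larger. An antibody specific to the cleaved end resolves the ambiguity.

Both readings pool related molecules until a distinguishing property is measured.

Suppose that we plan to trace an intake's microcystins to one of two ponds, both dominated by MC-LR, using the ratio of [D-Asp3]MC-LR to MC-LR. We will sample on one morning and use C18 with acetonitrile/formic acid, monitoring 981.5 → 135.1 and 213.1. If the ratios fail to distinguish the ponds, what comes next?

The numerator, like those bands, may include several compounds. Unequal inflation could disguise a real difference and make us discard a useful marker.

Isomers lacking an Adda backbone methyl (dmAdda) can accompany MC-LR and mimic the analyte's retention and ion ratio. Spinning cannot remove them, so follow the antibody example and make detection selective.

1. Reanalyse the extracts, quantifying on 981.5 → 539.3 and qualifying on 375.2.
2. Confirm resolution from [Dha7]MC-LR, which shares 539.3, using MC-LR as its approximate retention marker.
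3. Monitor 553.3, 361.2 and 585.3 for dmAdda peaks beneath the analyte.
4. Check that concentrations from 539.3 and 375.2 agree. A higher value from 135.1 suggests hidden isomers.
5. Rebuild the pond and intake ratios from 539.3, and compare them again.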